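This method is for short incubations testing whether labile carbon changes the decomposition of native soil organic matter. The usual approach equates decomposition with native CO₂ release, but nitrogen release can move the opposite way. In sieved spruce organic-horizon soil, a large glucose pulse (1,280 mg per kg) lowers 24-hour native respiration by roughly 10–30% while raising gross nitrogen mineralisation about three- to tenfold. Small pulses generally have weaker effects.

Microbes are probably mining organic matter for nitrogen, although recycling their own nitrogen could also supply the ammonium. Native respiration may fall because glucose replaces soil organic matter as fuel, or because it replaces microbial reserves.

Check your soil by measuring both fluxes in triplicate with water, a realistic glucose dose and a high one. Give all jars the same ammonium tracer and moisture, and confirm that ammonium stays measurable. One way to run the assays follows.

1. Prepare one gas set and three extraction sets, with 10 g moist soil per jar, at 20 °C.
2. Add 1.0 mL of water or 6.0 atom% ¹³C-glucose, giving 20–1,280 mg per kg. Specify whether doses mean glucose or carbon, which differ 2.5-fold.
3. Mix in 0.5 mL of 99 atom% ¹⁵NH₄Cl, giving 3.2 mg N per kg.
4. Measure CO₂ and its ¹³C at 0, 4 and 24 hours. Each time, shake one extraction set with 50 mL of 1 M KCl per jar for an hour, then filter.
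5. Diffuse ammonium onto acid traps with 0.2 g MgO, shaking for about 72 hours, and measure its amount and ¹⁵N.

With A as atom% ¹³C of the glucose or of CO₂ respired in amended and control jars:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

With M as ammonium-N per soil mass, E as its ¹⁵N atom% excess and t as time:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

This assumes constant rates and no return of immobilised label, so stay within a day.

In this spruce soil, the fluxes diverge at high doses even after nitrogen fertilisation. At low doses, fertilised soil can show no respiration drop, and fresh mineral nitrogen removes the 24-hour mineralisation rise. For other soils, substrates, living roots or longer incubations, run the check before committing to ¹⁵N assays throughout.

CO₂ partitioning suffices if you only need native carbon respired. Where the fluxes diverge, first try reporting carbon and nitrogen priming separately, each as amended minus control. By default, claim neither slower nor faster decomposition from opposing fluxes until you have measured microbial biomass nitrogen and breakdown itself, such as protein depolymerisation.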